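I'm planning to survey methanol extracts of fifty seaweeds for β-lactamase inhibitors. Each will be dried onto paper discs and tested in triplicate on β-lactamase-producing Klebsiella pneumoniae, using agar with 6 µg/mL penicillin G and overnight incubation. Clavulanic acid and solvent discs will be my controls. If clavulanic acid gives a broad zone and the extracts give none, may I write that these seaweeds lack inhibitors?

Your conclusion would rest on one test concentration, vouched for only by a very potent example. Weaker activities may need more demanding conditions before they register, and until then they look like nothing. Neurophysiologists face this in auditory brain slices, where a low current can ignite the network, probably through a few excitable cells, while many direct targets fire only with more.

Clavulanic acid is your easily obtained response, and a dilute seaweed compound could be the uncounted target. If it disables only part of the enzyme, the rest will probably deal with the penicillin, and you would dismiss a useful extract.

With Streptomyces plugs, this assay can miss weak activity at 6 µg/mL that becomes clear at 60, and strong controls do not betray the loss. For extracts on discs I can only suspect the same, so check before writing that sentence. Pour plates at 0, 6 and 60 µg/mL, using 0, 10 and 100 µL of 60 mg/mL stock per 100 mL. The lawn must stay confluent, and solvent discs must give no zone. A weak inhibitor hidden this way should give a zone only at 60, which you can follow up by testing inhibition of nitrocefin hydrolysis. If all three plates stay blank, write "not detected", giving the extract loading and penicillin doses.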